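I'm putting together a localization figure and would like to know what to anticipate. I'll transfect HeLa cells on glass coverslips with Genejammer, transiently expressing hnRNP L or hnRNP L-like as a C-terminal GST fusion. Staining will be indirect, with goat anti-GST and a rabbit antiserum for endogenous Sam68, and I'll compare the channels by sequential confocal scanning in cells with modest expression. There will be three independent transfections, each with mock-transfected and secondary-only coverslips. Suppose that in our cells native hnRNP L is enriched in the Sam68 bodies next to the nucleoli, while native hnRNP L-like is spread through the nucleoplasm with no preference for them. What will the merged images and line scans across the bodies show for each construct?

Anti-GST will report only the transfected protein, while the rabbit antiserum marks the endogenous bodies independently, and sequential scanning keeps bleed-through low. Where each fusion goes should be set by the hnRNP's own localization signals and its RNA and protein partners.

Could GST itself carry a fusion into the bodies? It adds about 26 kDa and dimerizes, but it has no known affinity for these structures, and on its own it is diffuse. Both constructs also carry the same tag, so it would be a poor explanation for one accumulating there while the other doesn't. At modest expression, I'd expect both to follow their native counterparts.

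For hnRNP L, then, you should see nucleoplasmic staining, largely excluded from nucleoli, with brighter perinucleolar foci that coincide with Sam68. With GST in green and Sam68 in red, those foci will be yellow in the merge. A line scan will show both channels peaking at the same position, with the GST peak rising from a substantial nucleoplasmic baseline.

For hnRNP L-like, expect fairly even nucleoplasmic green, with the bodies standing out as red or orange spots. The Sam68 trace will peak while the GST trace stays near its nucleoplasmic level, dipping wherever the line enters a nucleolus. Mock-transfected cells should show Sam68 bodies without GST signal, and secondary-only coverslips should be essentially dark. A representative merge and scan for each construct will show the contrast clearly.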